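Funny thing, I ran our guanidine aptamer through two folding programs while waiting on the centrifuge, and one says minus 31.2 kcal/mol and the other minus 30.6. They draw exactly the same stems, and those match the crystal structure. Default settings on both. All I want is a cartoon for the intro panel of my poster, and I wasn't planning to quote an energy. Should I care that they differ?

No, a gap of 0.6 kcal/mol is well within the uncertainty of these predictions. Programs use slightly different energy parameters and treat dangling ends differently, so the same structure often gets a slightly different score. Both match the crystal structure, which is the evidence that counts.

Use whichever drawing is easier to tidy up, or paste the dot-bracket into VARNA or forna, and export it as a vector file so it stays sharp at poster size. Label the stems and ends, and colour the nucleotides that contact guanidine. If there's a tertiary contact that matters to your story, add it by hand, since standard folding programs leave those out. Cite the crystal structure in the caption and you're done.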